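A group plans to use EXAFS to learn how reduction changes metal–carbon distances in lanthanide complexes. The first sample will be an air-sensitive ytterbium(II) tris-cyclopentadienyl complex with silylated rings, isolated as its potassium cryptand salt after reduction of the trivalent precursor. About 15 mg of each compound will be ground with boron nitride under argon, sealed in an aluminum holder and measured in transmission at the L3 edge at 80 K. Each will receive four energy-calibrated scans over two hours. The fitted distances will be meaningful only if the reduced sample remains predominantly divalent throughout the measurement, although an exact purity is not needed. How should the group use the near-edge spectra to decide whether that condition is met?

We would normally compare the reduced sample with its trivalent precursor and look for a white line about 7 eV lower, so let's consider whether that could mislead us here.

The main chemical worry is that, in this ligand set, several lanthanides accept the extra electron into a largely 5d orbital. Their edges barely move, so an intact divalent sample can look oxidized. But ytterbium(III) is 4f13, and the added electron completes the 4f shell. We should therefore get the full shift, large enough to resolve despite lifetime broadening.

Could an intact sample show both features through intermediate valence? That happens in ytterbium complexes with accessible acceptor ligands such as bipyridine, but our cyclopentadienyl rings and potassium cryptand offer no comparable acceptor. A substantial trivalent feature would point to trivalent material.

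Could we instead see a divalent spectrum from a spoiled sample? Calibration rules out an energy drift of that size, and transmission samples the same bulk material that gives us the EXAFS. Thickness effects can flatten white lines, but cannot move one by 7 eV. Oxidation during loading would show in the first scan, and progressive leakage or beam damage would show across the four. Those scans would likewise reveal progressive photoreduction of our precursor reference. We lack a certified pure divalent standard, but that limits an exact percentage, which we don't need.

So we should use the ordinary comparison, normalizing each scan and overlaying it on the precursor before averaging. We accept the sample if the lower-energy white line, near 8940 eV, dominates from first scan to last, with at most a small, steady feature at the precursor's position. If that feature dominates or grows appreciably, we exclude the affected scans. We can reasonably expect a sealed sample at 80 K to pass, and be very confident that this comparison would reveal major oxidation.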